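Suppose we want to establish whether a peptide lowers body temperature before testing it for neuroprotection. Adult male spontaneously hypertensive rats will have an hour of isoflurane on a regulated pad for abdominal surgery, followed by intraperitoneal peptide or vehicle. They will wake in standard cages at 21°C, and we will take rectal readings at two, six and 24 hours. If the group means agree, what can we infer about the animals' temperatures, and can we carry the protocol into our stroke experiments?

Start by warming recovery and measuring from waking. The need for both follows from what each reading contains.

Let B be normal temperature, D(t) the drop shared by all operated rats at time t after waking, and E(t) the peptide's effect. Then:

Vehicle temperature = B − D(t).

Peptide temperature = B − D(t) + E(t).

Subtracting leaves E(t), so agreement between groups says nothing about D(t). Yet in rats like these, D can reach 2–3°C within about an hour in unwarmed cages, despite the surgical pad. Both groups could be cold enough to protect the brain.

Finding D requires the absolute vehicle temperature. Finding its maximum requires early readings, since sampling only from two hours onward can miss it. Stroke adds another term whose effect on the dip isn't established, so we cannot assume that fever cancels D.

To reduce D, house rats singly with cages half over a 37°C mat for six hours. Measure core temperature at 0, 20, 45, 60, 90 and 120 minutes, including in stroke animals. If any fall below about 36°C, adjust the warming and repeat before adopting the protocol.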